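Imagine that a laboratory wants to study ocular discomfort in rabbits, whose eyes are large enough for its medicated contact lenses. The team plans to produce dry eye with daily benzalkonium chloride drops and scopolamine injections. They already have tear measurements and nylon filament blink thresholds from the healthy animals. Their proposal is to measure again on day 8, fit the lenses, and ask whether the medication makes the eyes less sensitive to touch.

Corneal sensitivity can reverse direction while the exposure stays the same. In guinea pigs kept on 0.2% benzalkonium chloride plus scopolamine, the cornea is damaged and almost numb around day 10. By day 21, the swelling and ulcers have mostly subsided, yet the eye remains dry and is now hypersensitive. If rabbits behave similarly, a day 8 baseline could capture injury, and the later reversal would be tangled up with the effect of the lens.

We cannot simply transfer day 21, because that timing comes from one laboratory and one species. The team should run a pilot lasting at least three weeks, with saline controls, veterinary oversight and agreed humane endpoints. Keeping the dosing constant, they should pair slit-lamp examinations with filament tests every few days. Early numbness alone is no reason to declare failure.

They should schedule lens fitting for when acute damage has largely cleared, dryness persists, and blinking occurs at longer filaments than in controls. Induction then continues throughout treatment. Relief means movement toward normal, relative to concurrent animals wearing unmedicated lenses, without further corneal damage.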